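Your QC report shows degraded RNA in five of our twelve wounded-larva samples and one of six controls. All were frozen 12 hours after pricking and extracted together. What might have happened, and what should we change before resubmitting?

My best guess is that some pools included dead or dying larvae. A fatally injured larva has hours to decay before a 12 hour collection, and one or two can spoil a pool's RNA profile. However, five of twelve versus one of six is too small a difference to implicate wounding by itself, and the failed control makes handling worth checking too.

The next possibility is a delay before freezing or thawing before lysis, which is easy with eighteen tubes in one batch. After that comes incomplete homogenization or too much tissue, since the cuticle keeps lysis reagent out. Contaminated shared reagents are unlikely because twelve samples passed.

Check whether the failures track with mortality in the source vials or with processing order. Also look at the traces themselves. Insect 28S rRNA splits on heating and runs close to 18S, so intact RNA can receive a poor RIN. A sharp peak or doublet there is normal, whereas a smear toward small sizes means real degradation. Samples flagged on the score alone may not need replacing.

For the repeat, collect only larvae that move when touched and, in the wounded group, have a small scab with no protruding tissue. Prick about 50% extra and record exclusions. If more than 10 to 20% die, use a finer needle and shallower wound, and check that the food isn't wet. If these are early third instar Drosophila pricked in buffer, prick under mineral oil instead to help keep gut and fat body from bursting out.

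Rinse, blot and snap freeze five to ten larvae per tube within a few minutes. Keep tubes on dry ice until you grind each thoroughly in TRIzol, starting in about 200 µl so larvae can't dodge the pestle, then topping up to 1 ml. Process about six at a time, with treatments mixed across batches.

Test two or three pools before resubmitting, and if they still degrade, homogenize live larvae directly in TRIzol. Collect fresh controls alongside the replacements so that treatment isn't confounded with batch, and freeze a spare pool of each.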